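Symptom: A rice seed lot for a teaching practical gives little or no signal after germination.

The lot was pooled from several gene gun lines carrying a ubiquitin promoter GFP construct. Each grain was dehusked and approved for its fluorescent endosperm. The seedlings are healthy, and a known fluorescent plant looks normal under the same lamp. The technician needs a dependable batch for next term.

Explanation: The approval step may have examined the wrong tissue. An insert can be active in endosperm yet silent in the seedling, even with a promoter meant to work everywhere. Bombarded wheat yields about nine expressing seedlings per ten positive grains, with occasional lines yielding none. That estimate is narrowly based and may not transfer to rice or this promoter.

Action: Return to the unpooled stocks and qualify every line separately, including those with tidy 3:1 endosperm counts.

1. Label individual fluorescent and nonfluorescent grains, germinate their embryo halves, and inspect them after a few days.
2. Among fluorescent grains, count those whose seedlings glow (a) and those whose seedlings do not (b).
3. To obtain S usable seedlings, allow S × (a+b)/a fluorescent grains, plus a margin for chance and germination. If a is zero, replace the line.
4. Test dark seedlings by PCR. A transgene product indicates a silent carrier.

Prevention: Store several qualified lines separately, screen the seedlings before class, and requalify each new generation.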